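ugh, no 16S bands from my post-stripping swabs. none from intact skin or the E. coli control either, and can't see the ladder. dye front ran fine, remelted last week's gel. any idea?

It's most likely the gel stain. The ladder should show whatever happened in the PCR, so your reactions may be fine. Stain can fade with storage and remelting, and the dye front only tells you that current flowed.

Soak the gel for 20 to 30 minutes in 0.5 µg/mL ethidium bromide, 3x GelRed or 1x SYBR Safe, then image again. If it's still blank, check the imager's lamp and filter with someone's working gel. If those are fine, run 5 µL of leftover product on a fresh gel with fresh stain and ladder.

Once the ladder shows, look at the E. coli lane. No band there means repeating the PCR with fresh reagents. If only the swabs are blank, that's common with skin, so try 35 cycles alongside an extraction blank, or use 16S qPCR.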